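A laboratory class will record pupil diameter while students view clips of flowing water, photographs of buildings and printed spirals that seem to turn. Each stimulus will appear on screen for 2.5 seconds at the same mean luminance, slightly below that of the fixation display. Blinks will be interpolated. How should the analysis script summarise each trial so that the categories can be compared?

Summarising means deciding when, after a sudden input, to look. Short-lived effects are undone as time passes, so looking only towards the end can suggest that they never occurred. Tiny clots sent into a rat's brain illustrate this: they obstruct vessels initially, yet a search the next day may find none.

A script that skips the first second would be making that belated search. The spirals may briefly narrow the pupil, but students would score mainly its widening afterwards and report dilation to everything.

With luminance matched, responses can be specific to the category from about 350 ms, well inside the supposed light reflex period. Have the script subtract baseline, average all 2.5 seconds and plot the complete traces. It should also return the slope between 400 and 650 ms for comparison within each student. Add spirals of similar colour and contrast that do not seem to turn, so that the class can test whether image features alone explain any narrowing.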